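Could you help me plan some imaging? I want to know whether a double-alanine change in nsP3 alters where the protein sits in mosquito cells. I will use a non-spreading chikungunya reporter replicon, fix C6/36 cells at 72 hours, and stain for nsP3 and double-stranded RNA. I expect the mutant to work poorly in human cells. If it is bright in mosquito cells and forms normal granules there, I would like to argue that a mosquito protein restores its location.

First establish which nsP3 you would be photographing. At least one double-alanine chikungunya replicon has the reporter pattern you expect, and its RNA in mosquito cells can shift from nearly all mutant on day one to nearly all wildtype on day three. If yours does likewise, normal granules could simply contain normal protein. Your stains would not tell you, and neither would the reporter.

1. Split each transfection between coverslips and wells for RNA and reporter readings. Collect all three at 24, 48 and 72 hours, with wildtype and polymerase-dead replicons in parallel.
2. Before spending time at the microscope, run RT-PCR across both altered codons on the 48 and 72 hour RNA, and Sanger sequence the products. This is the step that matters most. Include the input transcript, plus a reaction without reverse transcriptase to detect template DNA. Look at the traces yourself, because automatic base calls can hide a mixture.
3. If wildtype peaks appear, do not label the matching images as mutant. Try again from a newly verified clone and sequence that experiment too, since clean starting material can still revert. Changing to a line with working RNA interference is no safeguard, as wildtype appears in mosquito lines with or without it.
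4. If the traces show only mutant, make sure you are seeing more than residual input. Quantitative RT-PCR should put the RNA well above the polymerase-dead level. Then sequence the rest of the coding region for changes that might compensate.
5. If the mutant is stable and replicating, compare wildtype amplification in your human and mosquito lines, and account for the cooler mosquito culture. Either difference could make a general defect look host-specific.

Go ahead and fix the coverslips, but book the full imaging session only for batches whose replicated RNA is still mutant, and hold the search for a mosquito protein until then.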